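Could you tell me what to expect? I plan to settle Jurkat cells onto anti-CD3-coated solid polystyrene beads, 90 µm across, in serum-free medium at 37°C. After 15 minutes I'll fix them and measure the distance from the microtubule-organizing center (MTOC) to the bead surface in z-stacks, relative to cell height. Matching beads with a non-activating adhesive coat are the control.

Measuring to a loose particle can mislead when the cell can bring that particle inside. Jurkat cells do this efficiently with 4.5 µm anti-CD3 beads, which may then lie next to the MTOC and mimic polarization without any surface synapse.

That requires a bead that fits in the cell, though. A Jurkat cell is only 10–12 µm wide, and meets your bead as a gently curved floor. Expect MTOCs to lie closer to the contact on anti-CD3, and to be more scattered on the control. Go ahead with your measurement, scoring at least 70 cells per condition and taking your cutoff from the control distribution.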